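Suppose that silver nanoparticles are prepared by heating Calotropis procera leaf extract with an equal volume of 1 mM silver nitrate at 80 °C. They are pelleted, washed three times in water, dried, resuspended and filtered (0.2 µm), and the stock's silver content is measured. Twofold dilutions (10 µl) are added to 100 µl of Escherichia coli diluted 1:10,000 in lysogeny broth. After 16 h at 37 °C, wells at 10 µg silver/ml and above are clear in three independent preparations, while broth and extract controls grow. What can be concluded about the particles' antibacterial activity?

My first question is whether something dissolved, left over from the synthesis, could be clearing these wells. The extract control argues against the plant compounds themselves, but it would not cover unreacted silver ions or products formed on heating with silver nitrate, so I need to estimate the carryover.

The reaction contains 0.5 mM silver, or about 54 µg/ml. If each wash leaves roughly 5% of the liquid behind, three washes dilute solutes about 8,000-fold. Even if none of the silver had reacted, that leaves around 0.007 µg/ml at the original volume, and the assay dilutes it at least another elevenfold. Concentrating the stock tenfold would still put it below 0.01 µg/ml in the wells, whereas silver ions generally need something of the order of micrograms per millilitre to stop growth in this chloride-rich, peptide-rich broth. Soluble organic by-products undergo the same dilution and would have to be extraordinarily potent to matter. The particles may release fresh silver ions during incubation, but that is a normal part of how they act.

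I also wonder whether drying and filtering could distort the dose by removing aggregates. They could remove a good deal, but silver was measured afterwards, so those losses are already accounted for. As for the readout, any colour or turbidity from the particles would make wells look less clear, so it would not produce false inhibition.

I conclude that the washed nanoparticle preparation reproducibly inhibits this E. coli strain, with a minimum inhibitory concentration of about 10 µg silver/ml in lysogeny broth at this inoculum after 16 h, to the resolution of a twofold series. Clear wells establish growth inhibition, and showing killing would require plating from them.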